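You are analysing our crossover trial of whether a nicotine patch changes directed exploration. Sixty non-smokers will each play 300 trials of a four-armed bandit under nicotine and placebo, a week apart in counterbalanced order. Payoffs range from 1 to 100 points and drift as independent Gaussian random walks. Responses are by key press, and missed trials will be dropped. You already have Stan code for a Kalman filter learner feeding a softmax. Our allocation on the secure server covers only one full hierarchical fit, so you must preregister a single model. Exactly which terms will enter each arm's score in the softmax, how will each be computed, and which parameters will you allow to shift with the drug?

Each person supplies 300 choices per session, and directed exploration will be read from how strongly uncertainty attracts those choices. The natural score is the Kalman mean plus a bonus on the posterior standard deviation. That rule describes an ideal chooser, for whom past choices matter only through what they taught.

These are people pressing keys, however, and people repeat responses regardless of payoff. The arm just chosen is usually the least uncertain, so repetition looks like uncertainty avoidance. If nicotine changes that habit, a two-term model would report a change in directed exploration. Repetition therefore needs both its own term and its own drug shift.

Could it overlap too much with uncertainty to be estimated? The separation relies largely on the three unchosen arms, whose uncertainty depends on how long each has been neglected. But habit need not vanish after one trial. Someone returning to a recently favoured key would still seem to be avoiding uncertainty if I modelled only the last press. I therefore need a memory of all past choices. Its length cannot be known from the design, and nicotine might alter that length as well as its pull, either of which could conceal or imitate an exploration effect.

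I will preregister three terms, computed before each choice: the Kalman mean, the Kalman standard deviation weighted by phi, and a choice trace weighted by rho. Their sum is multiplied by the inverse temperature beta. The filter will use the task's generating variances. Traces start each session at zero. After every response, all are multiplied by one minus alpha, and the chosen arm's trace gains alpha. Beta, phi, rho and logit alpha all get participant-level baselines and partially pooled nicotine shifts, with the population shift in phi as the primary test.

My one check is a small local simulation showing that habit changes alone leave phi unmoved. I am confident about the terms, and less sure that sixty people can resolve a small shift.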